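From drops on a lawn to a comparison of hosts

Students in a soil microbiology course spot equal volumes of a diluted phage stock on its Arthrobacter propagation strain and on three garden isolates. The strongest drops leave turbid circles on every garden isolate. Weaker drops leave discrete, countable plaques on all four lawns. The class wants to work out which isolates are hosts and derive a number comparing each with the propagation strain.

Begin with the discrete plaques, because each arises from one particle through repeated infection cycles. Turbid circles alone would leave replication uncertain and require a titre comparison in broth. Here every isolate has plaques, so all three are hosts without further testing.

A volume V at dilution d from a stock of concentration C delivers CVd particles. If a fraction p forms plaques, the expected count is N = pCVd. Since C and V are shared, they cancel between strains, giving efficiency of plating = (N/d on the isolate) / (N/d on the propagation strain).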